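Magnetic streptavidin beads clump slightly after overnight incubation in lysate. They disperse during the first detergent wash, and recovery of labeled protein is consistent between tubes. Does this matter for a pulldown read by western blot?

No, slight clumping is common after an overnight incubation. Since the beads disperse in the first wash and recovery is consistent, carry on as you are, making sure they are fully resuspended at each wash and at elution.

It would only need attention if clumps began to survive the washes or background rose in your negative control. In that case, treat the lysate with nuclease and spin it at about 16,000 × g for 10 minutes before adding the beads, or shorten binding to one or two hours.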